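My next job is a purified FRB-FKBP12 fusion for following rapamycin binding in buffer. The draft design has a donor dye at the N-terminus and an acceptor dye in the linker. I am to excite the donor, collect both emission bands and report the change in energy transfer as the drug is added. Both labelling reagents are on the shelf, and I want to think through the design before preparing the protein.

I should keep both labels and make the protein as drawn. A linker dye does cause trouble in FRB-FKBP12 sensors whose signal is the brightening of a quenched dye on binding. There, adding it lowers the fold response, and the right design is one N-terminal ATTO520 followed by FRB, with the linker left bare.

My readout, however, is energy transfer from a donor to an acceptor. Each dye has its own necessary job, and removing the acceptor would remove the very thing I am meant to measure. The roughly 1.5-fold brightening of the single-dye sensor gives me no forecast for this signal either.

I will follow the ordinary procedure. Donor-only and acceptor-only samples will let me correct for donor emission spilling into the acceptor channel and for direct excitation of the acceptor. I will then subtract buffer blanks and compare the corrected acceptor-to-donor ratio with rapamycin and with solvent alone, at equal protein concentration. The two-colour construct goes ahead.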